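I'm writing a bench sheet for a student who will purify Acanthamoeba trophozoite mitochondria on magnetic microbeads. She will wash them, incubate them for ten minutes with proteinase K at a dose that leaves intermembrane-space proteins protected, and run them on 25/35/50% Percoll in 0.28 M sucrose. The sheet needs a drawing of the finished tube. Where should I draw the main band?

The obvious fear is that the enzyme will breach the mitochondria, but protection of the intermembrane space at your dose answers that.

I would think more about cutting surface proteins just ahead of a density separation. Such proteins can fasten a particle to other material, and the gradient responds to the whole assembly. If that material is light, severing a few links leaves a denser particle, although hardly any protein has been removed.

Isolated mitochondria probably carry fragments of other organelles that buoy them up in this way. A drawing based on untreated material would then send your student too high, and she would discard most of her preparation. Allowing for lost beads wouldn't help, since untreated mitochondria settle at 25%/35% with or without them.

Draw the band at 35%/50%. That is where bead-purified Acanthamoeba mitochondria collect after brief proteinase K treatment, with both membranes intact. Beside it, draw an untreated control at 25%/35%, and have her run both.

She should stop the digest by chilling and adding PMSF to 0.5 mM, add two volumes of cold buffer with inhibitors, pellet at 12,000 g for 6 minutes, and resuspend gently. After 60 minutes on the gradient at 42,000 g and 4 °C, she should puncture the wall and withdraw about 2 mL at each main band, saving the other interface until its markers have been assayed.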